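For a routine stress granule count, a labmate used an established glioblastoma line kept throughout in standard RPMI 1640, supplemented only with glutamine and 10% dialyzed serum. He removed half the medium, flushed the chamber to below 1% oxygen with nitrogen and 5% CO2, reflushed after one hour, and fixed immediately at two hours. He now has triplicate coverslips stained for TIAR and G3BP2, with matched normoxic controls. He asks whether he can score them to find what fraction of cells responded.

He can go ahead. Leaving cells in their growth medium risks a false negative when that medium supplies sodium pyruvate, which can prevent granules from forming under acute hypoxia. Neurobasal, DMEM/F12 and many DMEM formulations contain it, and cultures in those media should be moved to pyruvate-free medium about an hour before exposure. Standard RPMI 1640 contains none, however, and neither glutamine nor dialyzed serum supplies a meaningful amount. He has no reason to repeat the experiment with a medium switch.

The rest of his handling is sound. Two hours is a sensible starting exposure for an established line, the CO2 protected the pH, and immediate fixation left little time for granules to dissolve in air.

He should examine about ten fields and at least 100 cells per condition in each replicate, counting cytoplasmic foci that carry both markers. He can then report the percentage of positive cells and the granules per positive cell beside the normoxic values, and read the difference as this line's response to two hours of hypoxia.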